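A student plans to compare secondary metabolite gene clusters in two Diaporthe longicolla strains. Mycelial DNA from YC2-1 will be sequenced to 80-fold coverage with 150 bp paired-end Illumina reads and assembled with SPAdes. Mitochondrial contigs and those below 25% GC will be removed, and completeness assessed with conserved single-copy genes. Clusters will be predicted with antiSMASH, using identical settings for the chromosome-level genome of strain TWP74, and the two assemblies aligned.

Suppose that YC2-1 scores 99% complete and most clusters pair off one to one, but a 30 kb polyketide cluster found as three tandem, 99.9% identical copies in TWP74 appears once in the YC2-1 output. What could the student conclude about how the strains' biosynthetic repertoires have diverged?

Start with what antiSMASH counts, which is clusters in an assembly. To get three copies into that assembly, SPAdes needs reads or pairs that distinguish and order them. At 99.9% identity, the copies differ roughly once per kilobase, while your read pairs span only a few hundred bases of a 30 kb unit. SPAdes will almost certainly merge them and treat the rare differences as small bubbles to remove. If YC2-1 had all three copies, you would therefore still expect one in the output, perhaps on a short contig ending at the repeat boundaries. The 99% completeness offers no reassurance, because it measures single-copy genes, and identical antiSMASH settings cannot compensate for different assembly methods.

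You might also wonder whether the TWP74 array is an assembly error. That would require two spurious 30 kb copies, which is possible but much less likely in a chromosome-level assembly than collapse is with short reads. Normal read depth across all three copies and long reads crossing their junctions would support it.

The information you need is already in the YC2-1 reads. Map them back to the YC2-1 assembly and compare depth across the cluster with single-copy regions of similar GC content. Roughly 80-fold suggests one copy, 160-fold two and 240-fold three. Pairs joining the end of the unit to its beginning would support a tandem arrangement, as would variants in about a third of the reads support multiple copies. Digital PCR or long reads could confirm the result.

For now, the student can conclude that the repertoires are largely shared and that both strains carry this cluster. The single predicted copy is not evidence of loss in YC2-1 or expansion in TWP74, and its copy number remains unknown until depth is checked. Even a confirmed difference would more likely affect gene dosage than the kinds of metabolite made.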